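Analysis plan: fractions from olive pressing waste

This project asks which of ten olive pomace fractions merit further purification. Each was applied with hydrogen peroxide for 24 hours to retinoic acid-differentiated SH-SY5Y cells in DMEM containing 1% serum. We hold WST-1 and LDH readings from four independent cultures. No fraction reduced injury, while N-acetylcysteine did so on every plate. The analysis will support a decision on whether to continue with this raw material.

All ten negatives come from low-serum DMEM, a medium that can conceal protection. N-acetylcysteine works in both DMEM and Neurobasal, so its success cannot exclude this possibility.

We will therefore retest before rejecting any fraction. One day before exposure, half the cultures will enter serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics. The remainder will receive DMEM with 1% serum. Peroxide and fraction toxicity will be titrated in each, and we will include peroxide doses producing equal injury. Closely spaced fraction dilutions will accompany peroxide for 24 hours, with 1 mM N-acetylcysteine, 5 µM carnosic acid and cell-free wells as controls.

For each readout and medium, protection will be 100 × (fraction with peroxide − peroxide alone) / (vehicle − peroxide alone). We will report confidence intervals and test the fraction-by-medium interaction.

The medium effect is known only for carnosic acid, from one laboratory, and may not extend to olive fractions. Until retested, each will be recorded as "no protection detected in this medium at this injury level."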